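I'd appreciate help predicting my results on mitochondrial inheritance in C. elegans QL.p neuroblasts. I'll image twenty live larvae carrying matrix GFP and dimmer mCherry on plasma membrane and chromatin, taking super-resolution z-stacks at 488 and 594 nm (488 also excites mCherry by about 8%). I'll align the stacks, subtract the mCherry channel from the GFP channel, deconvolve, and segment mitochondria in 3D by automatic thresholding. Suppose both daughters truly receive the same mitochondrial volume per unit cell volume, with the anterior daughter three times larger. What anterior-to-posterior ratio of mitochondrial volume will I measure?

Equal mitochondrial density in cells differing threefold in volume gives a true ratio of 3. Any error that removes or adds the same fraction in both daughters cancels, so only unequal errors matter.

Subtracting the whole mCherry channel removes much more than the roughly 8% cross-excitation warrants, and could erode real mitochondria. This would not cancel perfectly. The posterior daughter has about 1.44 times as much membrane per unit volume and the same amount of chromatin in a third of the space, so more of its mitochondria lie near red structures.

The size of that error depends on brightness and overlap. Matrix GFP is concentrated in mitochondria, whereas the dimmer mCherry lies in separate compartments and overlaps them mainly through optical blur. Subtraction should therefore trim some edges without erasing whole organelles. As a rough illustration, losing 5% of the anterior volume and 10% of the posterior volume gives a ratio of 3.17. Reaching 4 would require the posterior daughter to retain only three-quarters as much of its mitochondrial volume, proportionally, as its sister. That is unlikely unless the recorded red signal approaches the green signal within mitochondria.

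Blur and automatic thresholding also inflate the volumes of objects near the resolution limit. However, the sisters lie side by side in the same stack and inherit the same labelled matrix, so their brightness, depth and blur are similar. With one threshold applied to both, this inflation should largely cancel.

The measured anterior-to-posterior ratio should be about 3, perhaps slightly higher, corresponding to a density ratio near 1. Individual larvae will scatter because the posterior daughter contains few mitochondria. Scaling the subtraction by a bleed-through coefficient measured in mCherry-only animals would remove the small remaining bias, but is unlikely to change the conclusion.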